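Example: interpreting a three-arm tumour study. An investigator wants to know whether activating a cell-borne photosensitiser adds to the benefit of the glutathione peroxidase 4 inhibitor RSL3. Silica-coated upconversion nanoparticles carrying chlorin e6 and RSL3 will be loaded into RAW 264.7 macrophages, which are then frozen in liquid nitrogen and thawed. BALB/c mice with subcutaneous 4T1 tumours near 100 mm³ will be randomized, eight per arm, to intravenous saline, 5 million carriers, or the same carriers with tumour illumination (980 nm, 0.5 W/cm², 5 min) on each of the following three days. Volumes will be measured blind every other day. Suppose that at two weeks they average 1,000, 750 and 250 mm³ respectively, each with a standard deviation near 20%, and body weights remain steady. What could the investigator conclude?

The comparison you need is between the two carrier arms, which received the same cells, particles and RSL3. Illumination lowered mean volume from 750 to 250 mm³, a difference of 500 mm³ with a rough 95% interval of 370 to 630.

I would consider heating, because water absorbs at 980 nm and there is no light-only arm. However, 0.5 W/cm² for five minutes should produce roughly several degrees of transient warming. Cutting tumour volume by two thirds would generally require much hotter or longer treatment, so heat is unlikely to be the main cause. A temperature reading during illumination would check this.

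Freezing also kills the macrophages, preventing active migration. But neither chlorin e6 nor RSL3 needs a living carrier, and both arms start with the same delivery, so this does not undermine the comparison.

The investigator can conclude that illumination substantially improves the RSL3-loaded carriers' effect, most plausibly by activating chlorin e6. Tumours were 75% smaller than saline controls, against 25% without light, with no toxicity evident from body weight. This supports added benefit, although the three arms do not establish synergy, ferroptosis or RSL3's individual share.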